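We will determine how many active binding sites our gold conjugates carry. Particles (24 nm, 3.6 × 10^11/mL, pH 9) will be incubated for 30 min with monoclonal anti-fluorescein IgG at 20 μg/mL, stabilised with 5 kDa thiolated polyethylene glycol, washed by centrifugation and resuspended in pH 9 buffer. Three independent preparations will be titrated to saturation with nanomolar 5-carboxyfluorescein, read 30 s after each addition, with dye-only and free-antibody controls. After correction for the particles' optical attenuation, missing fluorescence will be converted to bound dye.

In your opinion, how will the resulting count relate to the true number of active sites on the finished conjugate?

Anti-fluorescein antibodies strongly quench the dye they bind. During a titration, added dye therefore contributes little fluorescence until the sites fill, after which the signal rises parallel to the dye-only line. The offset between those lines gives the bound dye, at one molecule per working site. Denatured or blocked sites bind nothing and are not counted.

The concentrations suit this approach. The stated particle density is about 0.6 nM, and a 24 nm sphere has room for roughly a few dozen IgG molecules. Even if only a fraction of their sites work, that gives roughly several to a few tens of nanomolar sites, which is readily measured. Small haptens bind quickly, so 30 seconds per addition is reasonable, particularly once dye is in excess. At pH 9, the dye is in its bright, fully ionised form.

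The main question is whether the gold removes fluorescence that would be wrongly credited to antibody binding. Its absorption and scattering are already corrected for. Direct quenching requires dye to be close to the metal, and the solution within 10 nm of the particles is only about a hundred-thousandth of the total volume. Dye would have to accumulate there by adsorption, which is unfavourable for an anionic molecule at a surface coated with protein and PEG. Extra quenching of antibody-bound dye by the gold changes little, because that dye is already mostly dark.

Any antibody displaced by thiolated PEG is removed during washing, so its loss is correctly reflected in the finished product. The dye is also small enough to diffuse through the PEG layer.

I would expect the count to be close to the true number of active fluorescein-binding sites, within titration and particle-counting error. Divide the bound dye at saturation by the particle concentration measured after washing, and report the mean and spread across the three preparations.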